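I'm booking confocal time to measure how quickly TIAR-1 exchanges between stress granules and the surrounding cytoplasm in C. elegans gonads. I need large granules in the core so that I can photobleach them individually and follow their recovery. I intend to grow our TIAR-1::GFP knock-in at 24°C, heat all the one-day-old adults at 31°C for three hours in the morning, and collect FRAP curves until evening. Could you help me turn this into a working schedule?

Change the rearing temperature first. With growth at 24°C, fewer than a tenth of your worms will offer a large core granule to bleach, whereas about nine-tenths will after growth at 20°C.

1. Let the eggs hatch at 20°C and keep the animals there until the shock. Your knock-in is visible at that temperature. If warmth acts by acclimating the worms, its influence could outlast a transfer, so don't count on cooling them the night before. Avoid 25°C and short warm spells as a precaution.

2. Divide the one-day-old adults among several seeded plates. Reserve one at 20°C to show the unstressed distribution of the protein.

3. Seal the other plates and give each three hours in a 31°C water bath, staggering the starts across your booking. Granules are back to baseline after about four hours at 20°C, so a single morning batch will not last until evening.

4. Mount each batch as soon as it comes out. Use a short, fixed imaging window, and note the time since heating for every curve.

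5. Before bleaching, classify each core as containing large, small or no granules, and note the oocytes separately. Most cores should have large ones. If only the oocytes respond, check the incubator record and the genotype, since loss of tiar-1 produces that pattern too. A somatic hsp-16.2 reporter cannot settle this, because it is induced normally after warm rearing.

6. Take several prebleach frames, bleach one large core granule, and follow it along with an unbleached reference region. Subtract background, correct for fading using the reference, and normalize to the prebleach intensity.

7. Estimate the recovery half-time and mobile fraction, treating each animal as a replicate. Report the rearing temperature with those values.

Start a fresh cohort at 20°C, and book the confocal for when they are one-day-old adults.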